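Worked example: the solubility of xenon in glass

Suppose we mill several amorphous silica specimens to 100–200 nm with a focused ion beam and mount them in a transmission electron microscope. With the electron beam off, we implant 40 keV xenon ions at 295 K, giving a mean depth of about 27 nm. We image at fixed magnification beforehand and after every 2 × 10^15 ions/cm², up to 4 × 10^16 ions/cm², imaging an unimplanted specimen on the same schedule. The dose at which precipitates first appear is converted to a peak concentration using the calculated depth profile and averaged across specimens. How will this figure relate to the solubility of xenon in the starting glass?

Let's ask whether the glass in which precipitates appear is still the glass we started with. Taking a depth spread of roughly 7 nm, each dose step adds about 10^21 xenon atoms/cm³ at the peak, or nearly 2 atomic percent. Each ion also displaces several hundred atoms, so the first step alone gives roughly a few displacements per atom. We have rebuilt the network, including the cavities that house xenon, before our first measurement.

Does the comparison cancel this? Our unimplanted specimen shares the milling and electron exposure but has no xenon collision damage, and averaging preserves an error common to all implanted specimens.

We also need precipitation to mark equilibrium saturation. At 295 K, however, xenon barely diffuses thermally in silica. We force it in, with no equilibrium against a known gas pressure, and it stays trapped until clusters nucleate and grow large enough to see.

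Our figure is therefore the threshold for visible precipitation in irradiated silica under these conditions. It will probably greatly exceed the starting glass's equilibrium solubility at ordinary pressures, with no dependable conversion between them. For that solubility, we would equilibrate unirradiated glass with xenon at known pressure and elevated temperature, then measure its uptake.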